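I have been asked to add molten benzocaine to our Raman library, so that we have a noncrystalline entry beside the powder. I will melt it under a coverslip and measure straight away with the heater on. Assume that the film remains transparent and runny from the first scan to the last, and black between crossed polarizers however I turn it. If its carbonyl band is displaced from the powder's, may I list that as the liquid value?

What is my evidence that this is liquid? If I had an unknown precipitate and only a displaced band, I would hesitate, since a crystal form absent from our library can share a band with the melt. But this film flows and shows no birefringence for the entire measurement, so I know its state before I look at any spectrum. The routine job will do. I will record the full range, note the temperature, fit the carbonyl band and list its position under liquid benzocaine.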